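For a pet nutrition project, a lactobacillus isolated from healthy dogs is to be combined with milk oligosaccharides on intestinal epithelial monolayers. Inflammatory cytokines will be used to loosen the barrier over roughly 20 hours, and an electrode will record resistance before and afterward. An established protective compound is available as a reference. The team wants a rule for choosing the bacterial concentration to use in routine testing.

Convention picks the largest inoculum that leaves resting resistance and pH normal. Neither criterion measures protection: overdosed layers can look intact until stressed, while protective cultures can approach pH 5.

A better rule follows from the readings. Dividing final by initial resistance gives R, removing differences in starting tightness. The challenged control, R₀, defines no rescue, and the challenged reference, R₁, defines 100%. Therefore P = 100 × (R − R₀)/(R₁ − R₀). At inoculum n, the benefit beyond additivity is S(n) = P_both(n) − P_bacteria(n) − P_sugars.

S need not increase with n. Ten doublings turn 10⁵ cfu/mL into about 10⁸, so a sparse culture fed oligosaccharides can become dense overnight. A heavy inoculum becomes dense regardless and may burden stressed cells. Synergy can thus peak low and vanish above 10⁷.

Begin near 10⁵, measure S under cytokines at every tenfold step from 10³ to 10⁸, and choose its maximum. That starting value comes from limited toxin work and may not transfer to cytokines, so extend the range if needed and replicate the peak.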